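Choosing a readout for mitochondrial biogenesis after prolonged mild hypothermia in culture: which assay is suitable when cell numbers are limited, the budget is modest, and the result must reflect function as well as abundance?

Use a Seahorse mitochondrial stress test, followed by citrate synthase activity on the same wells. Respiration reports function, citrate synthase estimates abundance, and a core facility slot keeps the cost modest.

1. Seed roughly 10,000 to 20,000 cells per well of a 96-well plate, with five or six wells per condition and three independent cultures.
2. Assay both groups side by side at the cooler culture temperature and, if cells allow, on a second plate at 37°C, comparing within each temperature. In cool-adapted white adipocytes, a 37°C assay can hide a gain in maximal respiration. Other cells may differ, so check at the cooler temperature before concluding that capacity is unchanged.
3. Inject oligomycin (1.5 µM), FCCP (titrated for each group and assay temperature, usually 0.5 to 2 µM), then rotenone/antimycin (0.5 µM each).
4. Count Hoechst-stained nuclei for normalization, since cooling can change protein per cell.
5. Rinse, lyse in a small volume with 0.1% Triton X-100, and measure citrate synthase with DTNB at 412 nm, pooling wells if the signal is weak.

A parallel rise in maximal respiration and citrate synthase per cell supports functional biogenesis. More respiration with unchanged citrate synthase suggests greater activity of existing mitochondria.

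If lysate is too scarce, substitute the mitochondrial to nuclear DNA ratio by qPCR, although it tracks abundance less closely. Without a Seahorse, use a phosphorescent oxygen probe in a plate reader, accepting lower sensitivity. An Oroboros is economical if you can spare around a million cells per run. Avoid relying on MTT or potential-dependent dyes, which confound abundance with metabolic state.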